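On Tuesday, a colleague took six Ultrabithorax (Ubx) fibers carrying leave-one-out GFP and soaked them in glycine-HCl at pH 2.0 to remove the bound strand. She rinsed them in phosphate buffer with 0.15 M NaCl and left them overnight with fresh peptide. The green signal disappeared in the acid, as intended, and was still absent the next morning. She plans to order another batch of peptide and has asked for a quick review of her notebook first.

She should change the buffers before replacing the peptide. Her rinse probably let acidic residues bordering the vacant site latch onto positive Ubx, so even good peptide could not enter. With new fibers, she should use 100 mM glycine-HCl, pH 2.0, followed by three washes in 100 mM sodium phosphate, pH 8.0, adding 1.25 M NaCl to both solutions. Screening needs about 1.0–1.25 M: 0.5 M falls short, and 1.5 M leaves fibers bright regardless. This explanation is inferred, so she should confirm recovery against a peptide-free control.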